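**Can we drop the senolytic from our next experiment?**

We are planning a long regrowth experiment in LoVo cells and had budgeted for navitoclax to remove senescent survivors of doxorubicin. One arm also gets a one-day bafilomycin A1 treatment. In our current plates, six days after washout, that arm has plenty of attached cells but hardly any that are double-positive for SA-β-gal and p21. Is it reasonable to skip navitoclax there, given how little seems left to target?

**Accepted answer**

Skipping it on that basis could leave senescent cells in the very arm you have labeled clear. SA-β-gal depends on lysosomal function, and staining can stay nearly absent for a week after bafilomycin. A double-positive score fails along with it, however much p21 remains. Bright LysoTracker staining would not show that the enzyme had recovered.

Recount before deciding, with SA-β-gal excluded from the criteria. Label spare wells with EdU for 24 hours and count unlabeled cells whose area and p21 both exceed the 95th percentile of untreated cells. In parallel, run ethanol-fixed cells with propidium iodide and RNase, locating 2C from untreated controls, and find the share of intact singlets above 4C. Multiply each share by total cells per dish, since slower diploid regrowth alone can shift percentages.

If many large, arrested cells remain, keep navitoclax and its vehicle control, and measure killing and regrowth directly. Some polyploid cells can produce progeny.

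Support for this approach comes largely from a single colon cancer line, and ploidy misses arrest at 2C or 4C. Validate the imaging against SA-β-gal in your doxorubicin-only wells.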